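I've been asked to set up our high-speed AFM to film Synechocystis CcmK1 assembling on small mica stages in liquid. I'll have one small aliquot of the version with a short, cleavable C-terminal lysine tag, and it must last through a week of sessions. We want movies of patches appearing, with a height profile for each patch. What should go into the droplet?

Faster scanning still needs protein anchored to mica, so I'll leave the tag attached. Cleaving it would mean adding magnesium, spending roughly eightfold more protein, and filming flat sheets instead of dished mosaics. Which shape is native remains open: adhesion might flatten a curved sheet, or the tag might help bend a flat one. My droplet will hold 50–100 ng in 2 μL of 10 mM MES, pH 6.5, with 300 mM NaCl and no magnesium. I'll allow 15–30 minutes for adsorption, profile individual frames, and label the movies as tagged protein on mica.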